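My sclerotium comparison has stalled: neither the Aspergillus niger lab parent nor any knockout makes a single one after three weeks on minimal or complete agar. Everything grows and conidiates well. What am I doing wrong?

Probably just the medium. Common A. niger lab strains, including the N402 lineage, rarely make sclerotia on minimal or complete agar, so your knockouts haven't really been tested yet. In order of likelihood:

- The medium isn't inducing. Switch to malt extract agar with 1% (v/v) Triton X-100, as the detergent doesn't induce on minimal or complete agar. Spread 25 to 100 conidia per plate and incubate at 30°C. Fallbacks are oatmeal agar with Triton, or Czapek yeast autolysate agar with several autoclaved raisins pressed in. Freezing the conidia at about minus 20°C for three weeks beforehand may also help, so put some in now.
- The parent is a poor producer on any medium. Include a known sclerotium-forming isolate as a positive control.
- Light may be favouring conidiation. Incubate in a dark box, unsealed, with duplicate plates for peeking.

Screen just the parent and control first, checking colony margins on days 6 and 14, and keeping fallbacks for four weeks. Before calling a plate negative, wash off the conidia with 0.05% Tween and check under the stereomicroscope, since the cream sclerotia can be buried.

Once the parent responds, compare sclerotia per colony with and without Triton in three runs, each including the parent. Record colony size too, since detergent sensitivity can mimic a defect, and report the trait as Triton-induced sclerotium formation.

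If the control also fails, keep working on conditions, including 0.05 to 0.5% Triton. If only the control produces, the background is probably your limit. Run the knockouts on its best medium anyway, because losing a repressor may reveal sclerotia. To show that a gene is required, though, you'll need to remake the deletion in a producing strain.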